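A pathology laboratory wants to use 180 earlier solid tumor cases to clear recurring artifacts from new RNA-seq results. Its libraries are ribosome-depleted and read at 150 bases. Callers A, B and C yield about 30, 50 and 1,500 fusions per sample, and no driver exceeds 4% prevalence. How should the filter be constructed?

Notice that the evidence comes from detectors of very different selectivity. The union of their reports inherits every detector's errors, so the least selective one largely determines what seems to recur.

Imagine a driver present in five earlier patients and wrongly reported by C in forty more. Its pooled frequency is 25%. A 10% cutoff would erase it from a new tumor even when A, B and C all detect it.

The filter must therefore preserve each call's origin and test agreement first. Standardize gene names, match unordered pairs, and require two callers in the same sample, for earlier and new cases alike. Divide the number of earlier patients meeting that rule by 180, and remove pairs above 10%. The imagined driver now scores under 3%. Tabulate each caller separately too, discounting C's vote where only C finds a pair often. Finally, validate on diluted positive controls.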